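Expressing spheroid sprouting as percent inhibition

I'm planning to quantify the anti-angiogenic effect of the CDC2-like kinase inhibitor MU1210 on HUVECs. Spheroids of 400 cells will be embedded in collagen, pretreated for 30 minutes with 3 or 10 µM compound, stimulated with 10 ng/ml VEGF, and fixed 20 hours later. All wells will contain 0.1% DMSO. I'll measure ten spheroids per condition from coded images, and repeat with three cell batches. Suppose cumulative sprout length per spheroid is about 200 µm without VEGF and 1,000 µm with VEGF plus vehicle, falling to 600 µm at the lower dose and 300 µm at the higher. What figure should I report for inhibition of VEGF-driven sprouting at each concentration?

VEGF-driven sprouting is the part above the unstimulated baseline, so your full response is 1,000 − 200 = 800 µm. At 3 µM, 400 µm of that response remains, and at 10 µM, 100 µm remains. The calculation is:

Percent inhibition = 100 × (VEGF vehicle − treated) / (VEGF vehicle − unstimulated).

Dividing by the whole 1,000 µm would give 40% and 70%, which describe the fall in total sprouting.

Could cell death contribute over 20 hours? It could, particularly at 10 µM, and a live/dead stain would be needed before claiming a specific effect on migration. However, your figure states how much sprouting was lost, and it is the same whichever mechanism caused the loss. DMSO is matched across wells, so the difference belongs to the compound.

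Calculate the percentages within each cell batch using its own controls, then give the mean and spread across the three batches. On your numbers, report **50% inhibition at 3 µM and about 88% at 10 µM**.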